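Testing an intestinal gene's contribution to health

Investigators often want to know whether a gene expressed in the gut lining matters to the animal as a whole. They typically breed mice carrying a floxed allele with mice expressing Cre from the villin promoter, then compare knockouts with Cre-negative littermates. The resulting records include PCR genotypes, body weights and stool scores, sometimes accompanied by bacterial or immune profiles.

The most consequential decision comes before the cohort is bred: choose a driver that deletes throughout the epithelium. Villin-Cre lines are not interchangeable. Crypts that escape recombination continually produce normal cells, which can apparently keep a mouse well despite severely abnormal patches nearby.

For Lsd1, expect the constitutive Robine line, Tg(Vil1-cre)20Syr, to spare roughly one to four tenths of the epithelium and give healthy-looking mice. Use JAX 021504, with which complete loss brings poor weight gain and diarrhea.

Validate the cross in several knockouts. A deletion PCR band shows only that some cells recombined, so stain Swiss rolls of duodenum, jejunum, ileum and colon for the target protein, with stroma as the positive control. For each segment and mouse, calculate:

Escape = protein-positive crypts / crypts scored.

No safe threshold is known. Expand the colony only when escape is near zero, and replace the driver if patches recur. Begin weighing by two weeks of age and recount at the endpoint.

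Compensation remains an inference, and findings differ among laboratories. Test every new pairing of driver and allele yourself.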